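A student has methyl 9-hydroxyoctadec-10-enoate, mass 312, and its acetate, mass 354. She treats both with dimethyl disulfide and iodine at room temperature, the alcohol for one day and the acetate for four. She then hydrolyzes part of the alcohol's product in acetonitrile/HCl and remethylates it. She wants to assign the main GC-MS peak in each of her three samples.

1. Why does the usual rule of adding 94 fail for the acetate?

Allylic acetates mainly swap acetate for methylthio and keep a double bond. Subtract 12 and look for two positional isomers at 342.

2. Do four days complete the addition?

No. Tris(methylthio) products, at 436, remain minor, so assign the 342 pair first.

3. What should the alcohol samples contain?

Before hydrolysis, expect mainly the normal bis(methylthio) adduct at 406. Acid destroys it, so afterward look again for the thioethers at 342.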